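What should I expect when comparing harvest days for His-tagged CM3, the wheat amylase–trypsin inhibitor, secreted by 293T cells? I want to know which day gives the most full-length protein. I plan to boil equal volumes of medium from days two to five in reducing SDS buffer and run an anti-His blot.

**Best answer:** You are making one subunit outside its natural setting, where it may not retain the behaviour that it was named for. That misleads people whenever their measurement relies on the behaviour. Human-cell CM3, like Pichia-made 0.19, CM1 and CM3, inhibits neither α-amylase nor trypsin, so those assays would score a good harvest as empty. Its best-supported functional readout is α-glucosidase inhibition.

Your protein may well lack both activities too, but you are measuring a tag on denatured chains, and active and inactive chains count alike. Expect a band in the high teens of kilodaltons, somewhat higher if modified, that probably strengthens as protein accumulates. Run the blot as planned, keep the exposure unsaturated, and choose the day with the strongest full-length band.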